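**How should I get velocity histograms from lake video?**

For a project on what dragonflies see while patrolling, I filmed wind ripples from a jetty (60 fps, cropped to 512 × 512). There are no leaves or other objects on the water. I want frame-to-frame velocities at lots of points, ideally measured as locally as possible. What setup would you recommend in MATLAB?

**Best answer:** Ripples resemble their neighbors and keep changing shape, so a little patch of lake has no dependable identity. That is the likely reason Kanade-Lucas-Tomasi trackers sometimes hop a long way on water, even with the stock 31 × 31 window. Those hops would give your histogram misleadingly heavy tails.

You will have to give up some locality. In `vision.PointTracker`, choose `'BlockSize', [129 129]` together with `'NumPyramidLevels', 1`. A whole group of ripples is harder to confuse, and dropping the coarse levels stops the search from ranging so far.

Also pass `'MaxBidirectionalError', 8`. Trying to clean up the hops with a tight limit such as 0.25 can cost you the majority of your tracks. Initialize with `detectMinEigenFeatures`, and subtract consecutive positions to get image velocity in pixels per frame.

The benefit has not been quantified, so test a few seconds at widths of 31, 65 and 129. Replay the tracks, look for isolated speed spikes, and note what fraction survives. Add a pyramid level only if real motion outpaces the tracker.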